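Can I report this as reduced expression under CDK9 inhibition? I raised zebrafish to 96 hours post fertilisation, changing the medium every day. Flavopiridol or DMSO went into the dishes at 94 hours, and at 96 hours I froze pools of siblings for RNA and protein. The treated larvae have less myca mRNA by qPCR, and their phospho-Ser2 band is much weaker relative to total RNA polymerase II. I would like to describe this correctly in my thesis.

Yes, you can. The direction becomes doubtful after a day or more in the drug, because Ser2 phosphorylation can recover despite daily dosing, and a transcript can rebound even without that recovery. Such experiments need RNA and activity measurements from the first hours as well as from harvest.

Your larvae were four days old but exposed for only two hours, and the blot shows inhibition at collection. You already have the early sample. Compare treated with DMSO as usual, and report that acute flavopiridol lowers myca, noting that the drug also inhibits other kinases.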